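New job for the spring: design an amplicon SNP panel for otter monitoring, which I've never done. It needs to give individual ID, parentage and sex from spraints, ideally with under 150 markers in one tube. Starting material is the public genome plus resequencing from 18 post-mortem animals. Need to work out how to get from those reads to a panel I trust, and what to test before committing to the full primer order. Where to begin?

I'd build a GT-seq style panel of about 120 autosomal SNPs plus two or three sex markers, which is ample for identity and usually enough for parentage. Check published otter panels first, as shared markers make results comparable.

1. Map with BWA-MEM, mark duplicates and call jointly with GATK or bcftools. Check relatedness and whether the 18 animals represent your monitoring area, adding samples if regions are missing.

2. Keep biallelic SNPs called in at least 16 animals, with minor allele frequency above about 0.25. Exclude repeats and sites with excess depth or heterozygosity, which suggest paralogues. Check that normalised local depth is similar in both sexes, since a male-derived assembly can carry Y sequence under an autosomal or X label. Choose around 200, ideally at least 1 Mb apart.

3. Design 70 to 120 bp products, excluding adapter tails, with primers near 60°C and no variants beneath them. Screen for dimers and matches to fish, amphibians, mink and humans.

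4. For sex, use short SRY and ZFX/ZFY targets, verified in known males and females. Only call a female when the autosomal markers have worked well.

5. Order 30 to 50 pairs as a pilot. Test tissue, dilutions down to about 50 pg, blanks, prey and mink DNA, and 30 or so spraints of varying freshness in triplicate. Matched tissue and rectal faeces from post-mortems are especially useful for measuring dropout.

6. Order the rest once tissue calls agree about 99% with confident resequencing genotypes and good spraints replicate well. Allow two or three rounds of removing primers that form dimers or hog reads, since the full pool will behave differently. Aim for a few hundred reads per locus.

7. Set matching thresholds from the measured error rate, aiming for a sibling probability of identity below 0.0001 at your minimum accepted call rate. Simulate parentage and test any known mother and cub pairs in COLONY or Sequoia.

Start collecting fresh spraints into ethanol or lysis buffer now, and screen extracts with an otter nuclear qPCR, because many will fail. If you expect only small batches, a 96-SNP Fluidigm panel may be more convenient.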